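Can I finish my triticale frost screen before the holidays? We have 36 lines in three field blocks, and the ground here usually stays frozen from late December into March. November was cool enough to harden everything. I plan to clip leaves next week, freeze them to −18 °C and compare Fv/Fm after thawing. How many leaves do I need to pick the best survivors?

About ten undamaged leaves per line, spread across blocks, will do, but your date matters more. Wait until February, after weeks of frost and before spring growth. Expect newly hardened leaves to track survival weakly at best, and late-winter leaves moderately to strongly. Photosynthetic membranes may need natural freezing before they reflect whole-plant tolerance, although that is unproven.

Bag the leaves with ice, cool in darkness from 0 to −18 °C at 1.5 °C per hour, hold four hours, and rewarm equally slowly to 2 °C. Dark-adapt for 30 minutes at room temperature, then record Fo, F300 (300 µs), FJ (2 ms) and Fm.

Fv/Fm is less consistent, so favor lines scoring high on these:

- TRo/CS = Fo(1 − Fo/Fm)
- ETo/CS = TRo/CS × (Fm − FJ)/(Fm − Fo)
- RC/CSo = TRo/CS × (FJ − Fo)/[4(F300 − Fo)]
- RC/CSm = RC/CSo × Fm/Fo

Across line means, each should correlate negatively with dissipation, Fo − TRo/CS. Positive or mixed signs mean you should sample again later. This screen needs no survival counts, but it was devised in hindsight, so verify your favorites by whole-plant regrowth.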